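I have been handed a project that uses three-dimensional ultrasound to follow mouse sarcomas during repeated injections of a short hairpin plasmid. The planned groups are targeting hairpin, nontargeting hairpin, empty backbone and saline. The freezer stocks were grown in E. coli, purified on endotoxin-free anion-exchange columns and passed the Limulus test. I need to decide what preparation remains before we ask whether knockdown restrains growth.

I could simply thaw and inject, but passing Limulus does not exclude other bacterial immunostimulants. They could slow every plasmid group, and I might wrongly blame CpG motifs or credit knockdown. I will clean all three stocks identically with Triton X-114, keeping every reagent endotoxin-free.

First I need equilibrated detergent, which is the bottom layer after three cycles with ten volumes of TE, pH 8.0, held six hours at 4°C and overnight at 37°C.

I will adjust each plasmid to 0.8 mg/ml in TE with 0.3 M sodium acetate, pH 5.2, and vortex in 0.03 volumes. Tubes get 15 minutes on ice, ten at 37°C, and two at 400 × g at room temperature. The top phase goes through this twice again. Then I will precipitate with 0.7 volumes of isopropanol, wash in cold 70% ethanol, and allow one to two days in TE at 4°C.

This precaution rests on little evidence, so I will first scan mice receiving saline or one backbone batch with and without cleanup, matched for dose and supercoiling. Slowing that cleanup abolishes would implicate a contaminant.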